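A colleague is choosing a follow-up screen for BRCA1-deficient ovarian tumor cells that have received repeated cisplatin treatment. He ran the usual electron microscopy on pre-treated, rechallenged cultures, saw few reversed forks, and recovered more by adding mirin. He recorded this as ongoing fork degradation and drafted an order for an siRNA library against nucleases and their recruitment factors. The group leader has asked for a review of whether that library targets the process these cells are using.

Hold the order until degradation has been measured directly and reversal has been scored without mirin in BRCA1-restored cells. The library assumes that reversed forks form and are then destroyed. Pre-treatment may instead have favored PRIMPOL repriming, leaving few to destroy. Mirin could raise the count in either case, because it also suppresses detectable gaps and may shift repriming forks toward reversal. He could spend the screen pursuing degradation that is barely occurring.

The following work should decide the purchase.

1. Repeat the treatment schedule for fiber analysis, using 20 minutes of IdU followed by 60 minutes of CldU with cisplatin. Measure IdU tracts only on dual-labeled fibers, with and without mirin. Include deficient cells given just the challenge, which should show mirin-sensitive shortening of nearly a third.

2. Submit deficient and restored cells for microscopy, each challenged with and without pre-treatment, and omit the inhibitor. Restored cells protect their reversed forks, so a decline there speaks to formation. Allow enough replicates to detect a relative fall of about a third.

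3. Tally forks with internal daughter-arm gaps in all samples, disregarding gaps at the branch point. Check that S1 nuclease shortens the corresponding fibers. A lower tally in his existing mirin sample would reveal an effect beyond arm protection.

4. Knock down PRIMPOL in pre-treated deficient cells and look for renewed degradation. Overexpress it in restored cells and look for increased gaps with decreased reversal.

The library is justified if pre-treated cells have shortened tracts and low reversal that both respond to mirin. Full-length tracts, additional gaps and diminished reversal in restored cells would favor a screen centered on repriming.

His proposal should acknowledge that fibers cannot exclude limited resection. Redirection by mirin is also unconfirmed, with support from few lines, and blocked gap enlargement could explain the disappearing gaps.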